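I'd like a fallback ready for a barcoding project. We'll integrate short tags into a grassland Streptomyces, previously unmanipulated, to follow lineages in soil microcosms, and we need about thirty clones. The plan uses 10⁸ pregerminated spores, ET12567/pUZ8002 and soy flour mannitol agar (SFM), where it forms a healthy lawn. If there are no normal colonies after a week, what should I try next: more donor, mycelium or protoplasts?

All three fallbacks change the cells, and none questions the surface on which you first tried them. A background condition easily escapes suspicion when an organism looks healthy in it, although growing and acquiring DNA are different achievements.

Your lawn gives SFM that sort of alibi. An isolate can grow there and produce no exconjugants, even as cell numbers are varied, yet produce tens to hundreds per plate on casein starch agar. No one knows why, and the evidence doesn't extend to Streptomyces generally. Still, you might spend months on protoplasts for a strain that only needed different plates. Extra donor is no safe bet either, as a large excess can lower the yield.

Change the agar first, and preferably don't wait for failure. Run casein starch agar together with SFM in the opening experiment, each containing 10 mM MgCl₂. On both, compare your donor with S17-1, using 10⁷–10⁸ washed cells. Where methylated DNA is tolerated, S17-1 can bring a gain of tenfold or more. Since you need clones, choose the winning combination by colony count.

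Also extend your week to at least ten days, and don't insist on normal colonies. Added magnesium or calcium can leave true exconjugants creamy, shiny and bare of spores. Restreak those on selective agar without either supplement, and verify the integration junctions.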